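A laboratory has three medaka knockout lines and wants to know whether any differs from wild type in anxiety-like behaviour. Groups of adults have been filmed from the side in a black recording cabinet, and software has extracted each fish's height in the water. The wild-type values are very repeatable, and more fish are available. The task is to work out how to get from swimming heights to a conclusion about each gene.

Record every line both exposed to the room and enclosed, and compare the genotype effects. The reason follows from how a depth score arises.

Write the expected bottom occupancy of genotype g as b(g) + r(g)E, where b is its sheltered baseline, r is its response to exposure, and E is 0 in the cabinet and 1 outside. The mutant minus wild-type difference is then:

D = Δb + ΔrE.

Inside the cabinet, the second term vanishes. Even a severe overreaction to exposure can therefore be invisible, however many groups you film. Wild types may have r near zero, so their stability validates neither setting. Outside, you see only Δb + Δr, which can conceal a preference for the surface under shelter. Two unknowns require two conditions.

1. Stand a transparent tank uncovered in the middle of the room. For enclosure, surround and cover it with black panels and light it from above. Keep water depth equal and match brightness where possible.
2. Let shoals of ten settle for five minutes, then film for ten. Use fresh shoals or counterbalance the order, choosing shoal numbers from pilot variance.
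3. Average the proportions in the top, middle and bottom thirds for each shoal.
4. With shoals as replicates, estimate D in each setting and the interaction, D(exposed) − D(enclosed) = Δr, with confidence intervals.
5. Report a negative only if both settings exclude a meaningful effect, and name those settings.
6. Check hits with an independent allele, a single-fish novel tank test and a swimming endurance test. Do not read surface-dwelling as low anxiety.

The evidence is limited to one zebrafish gene family, and E bundles shelter with lighting and background. Watching your medaka in covered and exposed home tanks gives a quick check of whether it applies.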